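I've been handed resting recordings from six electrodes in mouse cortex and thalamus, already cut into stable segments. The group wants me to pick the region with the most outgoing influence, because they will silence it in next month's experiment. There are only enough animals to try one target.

My ranking depends on the arrows being real. Counting significant partial directed coherence (PDC) links is tempting, but a few nonlinear couplings can scatter false arrows everywhere, and phase-shuffled surrogates won't remove them. We could silence an invented hub.

I'll compute PDC from an autoregressive fit, with at least 100 surrogates, then build a second network using partial mutual information on mixed embedding (PMIME). For each target, that means adding the lagged signals most informative about its future, given those already chosen, until gains become insignificant. Channels contributing selected lags count as drivers.

If PDC is far denser and conflicts with PMIME, I'll suspect nonlinearity and distrust its whole ranking. Before adopting PMIME's candidate, though, I must consider band-specific coupling, which can defeat PMIME. If coupling seems both nonlinear and band-specific, I'll report the target as unresolved.

Findings on this vary across labs. I'll therefore simulate known linear, quadratic and band-limited networks with our length and spectra, about 100 times each, and check false-edge rates before recommending surgery.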